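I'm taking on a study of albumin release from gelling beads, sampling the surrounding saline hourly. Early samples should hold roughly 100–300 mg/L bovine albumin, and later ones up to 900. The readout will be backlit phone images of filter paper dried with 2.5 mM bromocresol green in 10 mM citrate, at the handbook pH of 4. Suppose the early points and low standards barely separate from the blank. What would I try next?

My instinct would be to concentrate the samples. But weak standards would implicate the readout, and one of its settings was chosen for a liquid assay and never tuned for paper. When chemistry is dried into a support and revived by a droplet, the local pH can stray from the recipe's, and the best recipe can change. I don't know that this drift is the explanation, and the cause hasn't been resolved.

Still, the practical pattern for this dye is that pH 4 is too acidic on paper. A flattened calibration would bury the first hours of release in noise, and I might describe a lag phase that the beads don't have.

So my next move would be pH 5, where I can expect two to three times the slope, despite the textbook case for staying below the pKa. I'd put pH 4, 5 and 6 side by side in triplicate, read red at 15 minutes, and compare detection limits and linear ranges as well as slopes, letting the blank be green if it must. Probably pH 6 would fail me, being linear only from about 300 to 750 mg/L. I'd leave citrate at 10 mM unless spiked release samples showed a need for more, because 50 mM gives up about a third of the slope and 100 mM loses linearity.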